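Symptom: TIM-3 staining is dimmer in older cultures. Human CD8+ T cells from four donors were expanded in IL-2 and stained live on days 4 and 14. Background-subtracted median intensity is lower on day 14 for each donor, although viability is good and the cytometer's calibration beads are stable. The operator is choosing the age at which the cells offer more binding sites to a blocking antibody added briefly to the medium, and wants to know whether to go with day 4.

Accept the reading and use day 4.

A decline like this needs further work when it is meant to describe how much TIM-3 the cells contain. Late effectors grown in IL-2 can keep much of the protein inside, so live staining can weaken even as the total grows. That question calls for surface and total measurements in parallel.

Here, however, the operator is counting sites that an antibody in the medium can reach. The staining antibody meets the same intact membrane as the blocking antibody will, so it reports the relevant pool. Permeabilizing would add signal from protein that is out of reach during a brief incubation.

Finish with the routine checks. Confirm that the stain was saturating, that the gate contains live, single CD8+ cells, and that each day had its own fluorescence-minus-one background. Divide the corrected day 14 median by the corrected day 4 median for each donor, and record the result as the fold change in surface TIM-3. Then titrate the blocking antibody on day 4 cells.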